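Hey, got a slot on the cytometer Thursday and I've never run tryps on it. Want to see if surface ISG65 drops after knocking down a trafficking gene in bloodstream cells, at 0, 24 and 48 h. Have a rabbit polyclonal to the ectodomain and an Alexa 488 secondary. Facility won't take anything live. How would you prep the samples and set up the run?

I'd fix first and stain without detergent, since live bloodstream cells rapidly internalise bound antibody. Induce separate cultures on Tuesday and Wednesday, keeping them below a million per ml, and harvest both with the uninduced control on Thursday morning.

Chill about 5 million cells per sample, spin at 800 g for 10 minutes at 4°C and wash in cold PBS with 10 mM glucose. Resuspend thoroughly, add an equal volume of ice-cold 4% methanol-free formaldehyde and leave on ice for 20 minutes (check this meets the facility's rules). Keep every sample equally cold: warmer fixation can hide proteins beneath the VSG, probably by crosslinking the coat over them, which could mimic a drop in ISG65. Wash, quench with 100 mM glycine and block in 1% BSA. Give the primary an hour and the secondary (1:1000) 30 minutes, washing twice after each. Titrate the primary beforehand, from 1:100 to 1:1000, as VSG shielding can limit signal.

Bring unstained, secondary-only and non-immune rabbit controls. Also stain a duplicate set with 0.1% saponin throughout: lower surface signal with unchanged total suggests redistribution, while a western will confirm any overall loss.

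Use log scatter and a low threshold, because tryps are easily lost among debris. Gate singlets and collect 20,000 at low flow, using the 488 nm laser, a 530/30 filter and constant voltages. Compare background-subtracted medians within similar scatter gates, since trafficking knockdowns often enlarge cells. Check leftovers under the microscope too, as bright endosomes without saponin mean the cells were leaky.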